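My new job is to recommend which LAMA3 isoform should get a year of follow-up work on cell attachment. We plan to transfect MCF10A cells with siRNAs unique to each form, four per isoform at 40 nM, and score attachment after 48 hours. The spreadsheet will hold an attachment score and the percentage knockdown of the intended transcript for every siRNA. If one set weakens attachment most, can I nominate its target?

A nomination credits one transcript with the phenotype, so I need to know what happened to the others. The spreadsheet won't tell me. LAMA3 isoforms in this line can go up or down after an siRNA they don't match. The shift is nearly always smaller than the target's, but even a modest loss of a sibling might affect attachment. We could spend the year on the wrong form.

So the main addition is qPCR for every expressed isoform, plus a common region, for each individual siRNA. I'll use the attachment assay's dose and timing, mock and non-targeting controls, and three independent transfections measured in triplicate. I also want a whole-gene pool at 40 nM for comparison, though it won't untangle target loss from sibling changes.

Siblings within control variation would let me call the mRNA knockdown selective here. Siblings falling as far as the target would make it whole-gene knockdown. A rise or a smaller fall would leave them as rival explanations.

I'll nominate an isoform if its selective siRNAs agree on the phenotype. Otherwise I'll ask for more siRNAs or a rescue attempt before we commit.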